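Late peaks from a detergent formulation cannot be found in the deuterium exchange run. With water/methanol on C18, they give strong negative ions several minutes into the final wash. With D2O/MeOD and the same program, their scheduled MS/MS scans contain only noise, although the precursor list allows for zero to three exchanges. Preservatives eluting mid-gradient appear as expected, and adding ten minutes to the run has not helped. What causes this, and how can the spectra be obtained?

The surfactants have most likely eluted before their scheduled MS/MS windows, so a longer run cannot help. In D2O/MeOD, those with a polar head and long apolar tail can move from the final methanol hold to near the gradient's end, up to about 10 min earlier. Isocratic elution probably exposes solvent differences that the gradient masks for your preservatives.

1. Extract the precursor masses across the entire deuterated full scan, looking first for sharper, bunched peaks within about 3 min after the gradient ends. If you have no full scan, acquire one. Include the unshifted masses, since simple sulfonates and sulfates lose their only exchangeable hydrogen on ionisation.

2. If the peaks are there, run MS/MS from about 2 min before the gradient ends to beyond their normal times, since some may not move. Confirm identities by homologue order and fragments. The shift may differ between columns, so run a late surfactant standard in both eluents before narrowing the windows.

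3. Only if they are absent throughout, consider whether they are still on the column. Check that the extra ten minutes extended the high organic hold rather than re-equilibration, and that acquisition continued with the flow directed to the source. Hold at 100% MeOD for 15 to 20 min, then run a blank to look for carryover.

If they still do not elute, use a C8 column or acetonitrile as the organic eluent for both runs. Acetonitrile has no exchangeable hydrogens, so the ordinary grade works, provided you keep at least 5 to 10% D2O. Infusing the diluted formulation in D2O/MeOD is a quick fallback for strong ions, although isomers will be fragmented together.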